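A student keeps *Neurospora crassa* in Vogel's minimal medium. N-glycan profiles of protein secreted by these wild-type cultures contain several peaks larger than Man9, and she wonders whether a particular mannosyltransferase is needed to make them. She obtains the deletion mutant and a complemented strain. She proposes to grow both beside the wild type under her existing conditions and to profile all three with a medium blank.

**When can minimal medium conceal a deletion's effect?**

It does so when the parent makes no detectable product there, as with Och1-dependent glycans in *Aspergillus fumigatus*. Other media and constitutive expression are then needed.

**Does that concern apply here?**

No. Her wild type already makes the peaks of interest in Vogel's medium, so their loss would be visible.

**How should she proceed?**

She should follow her plan, calling a peak enzyme-dependent if it appears in the wild type, is missing from mutant and blank, and returns upon complementation.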